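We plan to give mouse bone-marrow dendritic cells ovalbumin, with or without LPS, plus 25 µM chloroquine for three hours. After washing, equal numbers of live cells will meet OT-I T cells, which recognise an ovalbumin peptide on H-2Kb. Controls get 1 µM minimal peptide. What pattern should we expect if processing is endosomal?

Cell death is the usual worry, but plating equal live numbers takes care of that. I'd look instead at the control's strength, since a saturated response can survive losing much of what supports it. Yeast with faulty peroxisomal transport, for example, import proteins normally until their surplus carrier is cut back.

You might expect weaker ovalbumin responses and intact peptide responses. Unfortunately, losing some H-2Kb could give that very pattern, inflating the apparent endosomal contribution.

In human monocyte-derived cells, this treatment can lower surface HLA-A2 without affecting the peptide control, probably owing to saturation. For mice that's only a suspicion, so stain H-2Kb after matched treatments and dilute peptide until it matches the ovalbumin response. If chloroquine spares both, this confound is unlikely. TLR4 stimulation may also make presentation proteasome-dependent, so include epoxomicin and MG132, and assign routes separately with and without LPS added alongside antigen.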